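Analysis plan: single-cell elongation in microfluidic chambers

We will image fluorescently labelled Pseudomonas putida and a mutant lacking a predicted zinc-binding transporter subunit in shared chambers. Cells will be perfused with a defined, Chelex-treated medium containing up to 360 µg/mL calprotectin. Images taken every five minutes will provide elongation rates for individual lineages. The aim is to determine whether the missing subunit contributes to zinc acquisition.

The primary comparison will use feed containing 25 µM manganese and no added zinc. A feed low in both metals would let calprotectin starve both genotypes of manganese. Their elongation rates could then converge regardless of zinc transport, and more precise imaging would not recover the difference.

Manganese-binding capacity in µM equals the protein dose in µg/mL divided by 24. Our maximum is therefore 15 µM, leaving about 10 µM spare. Calcium will be held near 0.7 mM to maintain tight binding.

After examining raw traces, we will express each genotype's rate relative to its rate in the same feed without calprotectin. Independently inoculated devices will serve as replicates. Control feeds will contain neither metal, 25 µM zinc alone, or both metals.

Support for zinc uptake will require a steeper mutant decline in the primary feed, reversed by zinc. Confirmation will use TPEN in rich medium with zinc rescue and complementation.

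Support for this design is narrow, and findings elsewhere are mixed. A preliminary device will therefore test manganese tolerance and establish suitable doses and an imaging window.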